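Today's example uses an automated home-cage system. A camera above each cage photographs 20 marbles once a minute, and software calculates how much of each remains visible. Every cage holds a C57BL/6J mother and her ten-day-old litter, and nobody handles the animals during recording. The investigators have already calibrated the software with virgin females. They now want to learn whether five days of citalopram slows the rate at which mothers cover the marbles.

Think about what the vehicle curve will look like. A nursing dam with her pups buries perhaps one marble in twenty, so the curve is almost flat. However precise your camera is, a drug has almost nothing to slow. A fresh cage will not help if the pups come along.

So take the litter out. Keep the pups warm in another room, beyond the reach of their ultrasonic calls. Give each dam 30 minutes alone on 5 cm of sawdust, add the marbles, and record for 20 minutes, holding separation time constant. First record untreated dams with and without pups. The difference between those means is roughly your room for a drug effect. That pilot matters because the evidence comes from one strain in one laboratory.

Your virgins can calibrate the optics, but they cannot supply the baseline or the dose. Repeated low-dose citalopram can nearly eliminate burying in separated dams while leaving virgins unaffected. Finally, check sedation against vehicle dams, and call your outcome burying during pup separation.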